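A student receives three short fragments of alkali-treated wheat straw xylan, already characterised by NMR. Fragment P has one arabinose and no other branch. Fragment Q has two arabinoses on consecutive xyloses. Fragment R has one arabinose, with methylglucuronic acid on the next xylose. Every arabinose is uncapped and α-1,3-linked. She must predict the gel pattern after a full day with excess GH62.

**1. Which bands should shift?**

Only P is expected to shift. Going by linkage alone would predict all three, but arabinose or glucuronic acid on an adjacent xylose can block GH62, possibly by steric hindrance. Abundant enzyme and long incubation need not overcome this, so Q and R should release little or no arabinose.

**2. How can she distinguish this from a failed digest?**

She should run untreated, GH62-treated and GH51-treated aliquots of each fragment side by side. Cleavage of P shows that the GH62 works. GH51 should shift all three relative to their untreated lanes, showing that Q and R do carry removable arabinose. The products of P and Q should match linear standards, whereas R keeps its acidic branch.

**3. Would the same pattern prove that an unknown has adjacent branches?**

It would only suggest it, and tandem MS or NMR must settle positions and linkages. The evidence covers few enzymes and findings differ among labs, so she should test each new enzyme on P, Q and R before interpreting unknowns.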